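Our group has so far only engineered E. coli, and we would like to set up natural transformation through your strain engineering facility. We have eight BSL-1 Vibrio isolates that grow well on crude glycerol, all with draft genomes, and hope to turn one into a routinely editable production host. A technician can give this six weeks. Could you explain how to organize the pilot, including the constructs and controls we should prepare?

I'd screen all eight with one selectable edit, inducing the competence regulator tfoX both alone and with qstR, then develop the best two. Several uptake genes need both regulators, so tfoX alone can make a usable host look poor. Request V. natriegens ATCC 14048 and a mobilizable IPTG-inducible plasmid such as pMMB67EH-tfoX before the six weeks start, and obtain or build a version with qstR behind tfoX in the same operon.

1. In week 1, test antibiotic sensitivity on your salt-supplemented plating medium. Many vibrios resist ampicillin, so you may need another plasmid marker. Check the genomes for comEA, comEC, pilus genes, qstR and the hapR homolog, though having them doesn't guarantee transformation.

2. In weeks 1 and 2, mate in each plasmid separately from a diaminopimelate-requiring E. coli donor. Make PCR donors replacing the nuclease gene dns with a suitable marker, such as spectinomycin resistance. Use each isolate's own 3 kb flanks, since mismatches reduce recombination.

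3. In week 3, screen both constructs in duplicate. Grow overnight at 30 °C in LB with v2 salts, plasmid selection and 100 µM IPTG. Dilute 1:100 into 350 µl of Instant Ocean (28 g/L) with IPTG, add about 200 ng of donor, and leave static for five hours at 30 °C. Recover in 1 ml of broth for two hours and plate for transformants and total counts.

4. Include no-DNA and empty-vector controls for each isolate, plus ATCC 14048 carrying tfoX with its own donor in every run. Confirm colonies using primers outside the arms.

5. Rank each isolate by its better construct. Added qstR may lift weak transformers, but expect little gain in strong ones or those yielding nothing. In week 4, vary induction, salinity and DNA amount for the best two. Around one transformant per million cells is adequate for selected edits, but aim a hundredfold higher for routine unmarked editing.

6. In weeks 5 and 6, cotransform 50 ng of selected donor with about 1 µg of an unmarked edit and screen 48 colonies. Cure the plasmid by unselected passage, recheck growth on your crude glycerol, then freeze and sequence the winner.

If only the control transforms in week 3, try native tfoX. Keep a sacB suicide vector as the fallback, and test ATCC 14048 on your glycerol too, since it might be your quickest host.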